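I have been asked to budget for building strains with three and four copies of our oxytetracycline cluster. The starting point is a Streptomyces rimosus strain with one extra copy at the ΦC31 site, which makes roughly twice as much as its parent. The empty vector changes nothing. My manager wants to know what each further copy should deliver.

Ordinarily I would extrapolate the gain per copy, but our addition changed chromosomal surroundings as well as number. One relocated copy can match two copies, or give no gain.

So I will first budget for deleting the native cluster, confirming that production stops, and integrating one copy at ΦC31. I will ferment several verified clones beside our existing strains. If they match the two-copy strain, relocation suffices and my extrapolation has no basis. If they match the empty-vector strain, dosage is supported. Intermediate titers suggest both. Evidence for relocation gains is thin and labs disagree, so our strain needs its own test.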